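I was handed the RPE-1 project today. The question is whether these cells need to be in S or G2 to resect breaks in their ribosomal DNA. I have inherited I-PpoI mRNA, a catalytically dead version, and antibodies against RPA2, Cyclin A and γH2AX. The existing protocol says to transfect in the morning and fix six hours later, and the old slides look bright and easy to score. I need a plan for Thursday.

I should make the main comparison at 1 to 2 hours, within a series fixed at 0, 1, 2, 4 and 6. If coverslips run short, I will keep 2 hours. Those bright slides are tempting, but G1 cells begin collecting nucleolar RPA around hour four, so by hour six I could miss the S/G2 preference entirely.

Will there be anything to score so soon? Most nucleoli should have caps by 2 hours. Caps do not prove resection, though, and foci can come first, so I will count both interior and peripheral RPA.

Could an empty G1 nucleus simply be uncut? I need similar early γH2AX with and without Cyclin A. My readout for each group and time will be RPA-positive damaged cells over all damaged cells, thresholded on the dead enzyme. I also want to see RPA2 Ser4/Ser8 phosphorylation and less RPA after MRE11 inhibition.

If G1 catches up later, I will describe that separately. Recutting may make the breaks persistent, but my series cannot distinguish that from G1 just being slow.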